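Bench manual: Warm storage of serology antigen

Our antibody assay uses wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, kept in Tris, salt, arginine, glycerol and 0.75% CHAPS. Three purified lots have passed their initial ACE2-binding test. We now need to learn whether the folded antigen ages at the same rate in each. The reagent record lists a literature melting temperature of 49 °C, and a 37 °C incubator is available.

1. Do not set the incubator from the recorded 49 °C, which is a detergent-free value. In 0.75% CHAPS this antigen melts around 37 °C, so that incubator would unfold about half immediately.

2. Record tryptophan fluorescence from 20 to 95 °C in the full formulation and without CHAPS. The pair checks whether CHAPS causes the drop, which is likely but unproven. Plot barycentric mean wavelength and take the first transition's steepest point as the midpoint.

3. Hold the lots 10–12 °C below the formulation's midpoint, where the curve is still on its baseline. This choice matters most, because it determines whether you are ageing folded protein. Until you have a curve, use about 25 °C.

4. Compare ACE2 binding with −70 °C aliquots on days 0, 1, 3 and 7. Early loss suggests excess heat. Retained binding cannot prove continuous folding, since cooled samples may refold, and visible aggregates can lag damage by weeks.

5. Repeat step 2 for any other protein or detergent, because results elsewhere differ in both size and direction.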